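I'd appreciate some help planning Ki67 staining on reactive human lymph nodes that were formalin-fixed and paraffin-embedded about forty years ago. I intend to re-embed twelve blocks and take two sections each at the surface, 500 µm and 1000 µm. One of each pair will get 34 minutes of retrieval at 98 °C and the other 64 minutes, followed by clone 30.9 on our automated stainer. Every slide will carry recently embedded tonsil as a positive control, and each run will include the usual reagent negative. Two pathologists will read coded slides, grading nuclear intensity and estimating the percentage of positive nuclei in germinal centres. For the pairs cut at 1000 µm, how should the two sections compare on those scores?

Consider what a Ki67 molecule a millimetre inside one of your blocks has been through. It was cross-linked in formalin, dehydrated and then held in wax for forty years, relatively sheltered from the air, light and moisture reaching the cut face. Re-embedding adds a short spell near 60 °C, which is mild beside retrieval. Its epitope has a good chance of surviving, but it is still masked when it reaches the stainer.

One possibility is that this shelter makes 34 minutes sufficient, leaving nothing for longer retrieval to recover. Depth, however, protects against surface deterioration without undoing fixation or all the changes of ageing. For the pair to tie, unmasking would have to be nearly complete by 34 minutes. That is plausible for your recent tonsil, but less so for these nodes, so equally strong controls would not establish equal retrieval in the old tissue.

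The opposite risk is that another half hour at 98 °C damages nuclei or lifts brittle sections. To reverse the comparison, that loss would have to exceed the gain from unmasking. About an hour is within ordinary automated retrieval practice, so on charged slides I would expect occasional damage at most. Stain both sections promptly after cutting, because the newly exposed antigen has lost its protection.

At 1000 µm, I would expect the 64-minute section to show stronger nuclear staining and a somewhat higher positive percentage than its 34-minute partner. Intensity should show the clearer difference, while the percentage rises only as faint nuclei become visible, since the true proliferating fraction is the same. The best-preserved blocks may tie. Well-recovered germinal centres should show most nuclei positive, especially in the dark zones, so compare the same follicles in each pair.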